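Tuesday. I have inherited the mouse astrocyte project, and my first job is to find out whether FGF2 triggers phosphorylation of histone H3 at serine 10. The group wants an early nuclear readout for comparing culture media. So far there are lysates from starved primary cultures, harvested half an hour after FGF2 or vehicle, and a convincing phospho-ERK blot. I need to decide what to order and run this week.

Most people would buy a standard H3S10ph antibody and check it with mitotic extract and phosphatase. But both controls could pass while it ignores every tail dimethylated at lysine 9. That is where the detectable EGF response falls in starved human fibroblasts, so I could miss a real effect here.

I'll make anti-H3K9me2S10ph my lead probe and run the standard antibody next to it. Labs disagree about this pattern, and I can't assume astrocytes follow it. Having both will let me see for myself.

First I need peptide spots, with 0.5 and 1 µg each of unmodified, K9me2, S10ph and doubly modified tails. Only the double should light up with my lead probe. Then I'll use lysate dilutions on BSA-blocked membranes to find linear ranges, and include a total H3 blot. For each mark separately, I'll calculate signal over actin, divided by the average vehicle ratio.

I also need fresh cultures for a time course and cell cycle profiles. Thirty minutes might miss the peak, and dividing cells could mimic induction.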